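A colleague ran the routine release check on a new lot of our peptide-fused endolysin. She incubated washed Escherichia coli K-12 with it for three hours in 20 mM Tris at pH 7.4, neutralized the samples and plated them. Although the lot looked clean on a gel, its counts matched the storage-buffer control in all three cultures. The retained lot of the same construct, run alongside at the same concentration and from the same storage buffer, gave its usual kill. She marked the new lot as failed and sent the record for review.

Her decision is correct. A negative in Tris at pH 7.4 deserves suspicion when nobody knows whether that construct can work there. An uncharacterized fusion may need a different buffer, a higher pH or a longer exposure, and those should be tested in combination before it is abandoned.

Here the retained lot answers that question. The very same construct killed the same cells in the same buffer within the same three hours, so the assay conditions permit activity. An unfused parent or a related fusion would not have given that assurance, since relatives can prefer different buffers. The shortfall belongs to the new lot, and a search through other buffers would add nothing to the release decision.

The review therefore needs only the usual checks. Verify the protein concentration and dilution records, confirm that the controls stayed viable, and recalculate log10(control CFU/treated CFU) for both lots against the release limit. Then countersign the failure, quarantine the lot and examine its purification and storage history.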